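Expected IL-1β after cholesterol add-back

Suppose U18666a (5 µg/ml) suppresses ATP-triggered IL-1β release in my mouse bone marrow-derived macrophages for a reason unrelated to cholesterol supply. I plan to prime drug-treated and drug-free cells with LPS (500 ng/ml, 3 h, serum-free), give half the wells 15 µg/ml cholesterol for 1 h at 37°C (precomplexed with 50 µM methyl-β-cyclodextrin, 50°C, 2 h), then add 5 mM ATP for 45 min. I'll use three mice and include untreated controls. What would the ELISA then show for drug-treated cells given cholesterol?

If the drug's block has nothing to do with cholesterol supply, restoring that supply cannot lift it. So we need to ask whether the add-back wells receive anything else that could imitate a rescue.

First, let's convert the units. Cholesterol at 15 µg/ml is about 39 µM, giving only 1.3 cyclodextrins per cholesterol. Soluble preparations usually need roughly ten or more, so much of ours probably remains as aggregates or microcrystals. Primed macrophages can ingest crystals and activate NLRP3 through lysosomal damage, independently of ATP. That contribution would not cancel against drug-only wells, and unprimed controls would miss it because they have little pro-IL-1β.

How large would it be? To look like rescue, it must replace a substantial part of a strong ATP response. Robust crystal responses generally take roughly a hundred or more µg/ml over several hours, whereas we have at most 15 µg/ml for 105 minutes. If the drug blocks priming or the shared inflammasome machinery, it will suppress the crystal response too. A small increment is plausible, but a return to control levels is unlikely.

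The carrier is the other difference. Methyl-β-cyclodextrin strips membrane cholesterol substantially at millimolar concentrations, so 50 µM in the presence of excess cholesterol should do little.

We therefore expect IL-1β from drug-treated cells given cholesterol to stay low, near or slightly above the drug-only value and well below the drug-free ATP response. Primed wells given cholesterol without ATP, with and without drug, will show any direct contribution from particles. Before reading the result in reverse as evidence of cholesterol independence, we would confirm that cholesterol actually reached the cells, or use a clear, filtered complex made at about 10–20 cyclodextrins per cholesterol, since poor delivery would also give no rescue.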